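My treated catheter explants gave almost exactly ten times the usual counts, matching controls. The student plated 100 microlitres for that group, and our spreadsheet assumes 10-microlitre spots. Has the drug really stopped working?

Probably not. Plating 100 microlitres while the spreadsheet assumes 10 inflates the result exactly tenfold, which accounts for the whole change. If the controls were plated as 10-microlitre spots, your treated group is really about one log below them, as usual.

1. Confirm with the student which volume was used for each group, including the controls. If they also had 100 microlitres and went through the same formula, both groups need correcting and the lack of a difference would remain.
2. Recalculate from the raw colony counts. CFU per catheter equals colonies multiplied by the dilution factor and the total recovery volume, divided by the volume plated, with both volumes in the same units. For example, 50 colonies from a 1,000-fold dilution of a 1 mL sonicate is 500,000 CFU with 100 microlitres plated, but your sheet would report 5 million.
3. Check that the colonies were well separated, since 100 microlitres left as a spot can merge and undercount. If they weren't, use the next dilution or replate any refrigerated sonicate alongside controls, bearing in mind that counts can drift in storage.

If the corrected numbers fall in your usual range, there's no need to repeat the experiment or investigate the drug. Record the correction, and make plated volume a required column in the spreadsheet for every sample.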